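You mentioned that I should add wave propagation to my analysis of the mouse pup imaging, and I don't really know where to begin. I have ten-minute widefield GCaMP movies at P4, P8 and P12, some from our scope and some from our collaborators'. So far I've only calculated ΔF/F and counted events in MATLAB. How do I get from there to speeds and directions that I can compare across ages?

Start by making an activation time map for each event you've already detected. It shows when each pixel lit up, and its gradient gives both speed and direction.

First put the movies on a common footing. Get the true pixel size and frame rate for both scopes, resample to shared values (around 50 µm and at least 10 Hz, if the data allow), and align them to the midline and lambda. Mask out everything but cortex, discard movement periods, and smooth lightly with imgaussfilt, using a sigma of about 100 µm.

For each event, find when each active pixel first reaches half of its own peak, interpolating between frames. This is less sensitive to brightness than a fixed threshold. Look at twenty or so maps with imagesc before automating anything. A travelling wave gives a smooth colour gradient, while a stationary event looks flat or patchy.

Then fit t = a*x + b*y + c in patches about 0.5 mm across, using robustfit with millimetres and seconds. Speed is 1/hypot(a,b) and direction is atan2(b,a). Only assign speeds to events that fit well and take at least four or five frames to cross their territory. Check a few against kymographs, which are also your fallback for noisy movies. Optical flow is better if waves often overlap.

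Binning, smoothing and patch fitting average gradients that point different ways, making complex waves look smoother and faster. If complexity changes with age, identical settings can bias ages unequally despite good fits. Rerun your finest movies at each age, detection included, from native pixels with minimal smoothing and small patches up to coarser scales, and plot speed against scale. Trust an age ranking only if it persists toward finer scales, and report it as scale-dependent if the curves cross.

For each pup, report median speed, the fraction of events that propagate, and a polarhistogram of directions, mirroring one hemisphere so they match. Compare the same cortical region, with pups as your sample size. Activity becomes less synchronised around P12, so fewer measurable waves there may be a result in itself.

Before comparing, tabulate age against scope, GCaMP variant and anaesthesia. If one age comes mostly from your collaborators, a setup difference could pass for development, and resampling won't remove it. Check the trend within each lab's data, or record a few pups of the same age on both setups.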